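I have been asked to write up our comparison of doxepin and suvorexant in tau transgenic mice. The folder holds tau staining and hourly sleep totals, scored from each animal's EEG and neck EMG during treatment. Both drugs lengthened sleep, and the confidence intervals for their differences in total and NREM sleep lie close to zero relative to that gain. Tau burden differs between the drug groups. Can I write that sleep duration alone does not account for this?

I would hesitate if these totals came from piezo cages, where a sedated but awake mouse can be counted as sleeping and one drug's gain can be inflated more than another's. These totals came from brain and muscle recordings, which distinguish quiet wakefulness from sleep, and the intervals support a close match. No further validation is needed. I will report the tau comparison as planned and write that duration alone is insufficient to explain it. I will leave open whether sleep depth or some other drug action is responsible.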